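Does your marker identify the same cells under your conditions as it did when it was validated? People who reprogram rat fat stromal cells into myelin-forming cells find that it may not. Several standard identity markers are already present in the starting cells, and another appears after only partial conversion, so success is overcounted.

Any marker can do this when it meets cell types or states missing from its original survey.

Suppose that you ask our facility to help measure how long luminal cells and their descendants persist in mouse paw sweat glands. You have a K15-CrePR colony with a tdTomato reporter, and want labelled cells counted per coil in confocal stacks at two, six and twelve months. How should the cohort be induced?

Your count would depend on one promoter, so it would include every population that uses it. Myoepithelial cells can be like those starting fat cells, positive without being what you want. They divide slowly and last for months, so they would inflate your counts, and their longevity could be credited to the luminal layer.

Here you may be able to keep the marker by changing its timing. K15 seems to be luminal-selective during gland formation, whereas adult pulses as short as two days can mark myoepithelium too. We recommend daily RU486 on postnatal days 5–9, followed by ageing without further drug, alongside vehicle controls. Since results from different labs are mixed, bring us day-22 paws stained for luminal K8 and myoepithelial p63. Book the later sessions once labelled myoepithelial cells prove close to absent.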